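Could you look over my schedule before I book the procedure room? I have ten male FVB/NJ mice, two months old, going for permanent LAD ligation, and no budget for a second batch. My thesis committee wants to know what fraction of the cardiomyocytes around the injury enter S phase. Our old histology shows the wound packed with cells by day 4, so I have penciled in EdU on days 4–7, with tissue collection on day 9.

The muscle cells in this model reach their highest DNA synthesis near the end of week two, well after the wound's interstitial cells. Your pulses would catch about a tenth of that peak at best. Move all ten mice to 200 µg intraperitoneal EdU daily on days 12–15, and collect on day 17. Even then, expect just 0.5% or so of border cardiomyocyte nuclei and 2% within the infarct, so count roughly 5,500 and 1,300 respectively. Evidence for the exact days is slim, so test flanking windows when funds allow.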